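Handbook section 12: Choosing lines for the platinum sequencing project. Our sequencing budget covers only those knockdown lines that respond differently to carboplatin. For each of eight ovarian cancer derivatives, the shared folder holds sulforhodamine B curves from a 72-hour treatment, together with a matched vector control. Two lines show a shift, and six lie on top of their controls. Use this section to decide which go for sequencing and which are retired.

Retiring those six now could discard strongly resistant lines, because three-day staining probably counts dying cells as survivors.

1. Run 72- and 120-hour exposures together in three independent experiments. Tight replicates cannot establish sufficient duration.
2. Seed sparsely and add lower doses, because untreated wells must keep growing and IC50s usually fall.
3. Normalize to each line's same-day untreated wells, then calculate IC50(knockdown)/IC50(vector) at each time to reveal late separation.
4. Retire only lines that overlap at both times. Record the durations, since five days is not a proven universal cutoff.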